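A high digital PCR count can look like proof that a bacterial gene has doubled. But genes copied early are overrepresented while chromosomes are being replicated. Replication speeds from other species suggest that this is negligible in slow growers, whose copying is probably slow as well. An ill-fitting expectation thus makes a normal sample look faulty.

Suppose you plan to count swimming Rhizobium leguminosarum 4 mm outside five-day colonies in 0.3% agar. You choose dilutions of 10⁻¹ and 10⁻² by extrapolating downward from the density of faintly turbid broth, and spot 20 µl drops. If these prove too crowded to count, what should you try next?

Your idea of a reasonable count would come from another system. When that system differs in a property the calculation uses, correct measurements can look like mistakes. Broth turbidity is your counterpart to the borrowed replication speed, and blaming carryover would be like diagnosing duplication. You might discard a real population.

Swimming Bradyrhizobium reaches about 10⁷ CFU/ml in clear agar at 4 mm, and 10⁸ between colonies. The outer figure can exceed extrapolation a hundredfold, probably because haze conceals cells and some swim ahead. We would suspect the same of your species, without assuming those numbers.

Resample from the outside inward with fresh tips, using an uninoculated plate as the blank. Suspend 100 µl of agar in 900 µl of diluent and extend the total dilutions to 10⁻⁶. Bring us a fluorescently tagged culture too. If the count is real, microscopy should reveal cells in undisturbed clear agar.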